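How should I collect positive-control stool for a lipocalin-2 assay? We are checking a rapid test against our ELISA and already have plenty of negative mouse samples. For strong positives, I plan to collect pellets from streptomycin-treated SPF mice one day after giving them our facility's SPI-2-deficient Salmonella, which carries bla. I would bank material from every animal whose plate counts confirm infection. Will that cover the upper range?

Accepted answer: It may give you another box of negatives. Plate counts establish colonization, and an SPI-2 mutant can reach about 10^9 CFU/g after streptomycin while lipocalin-2 stays under the 200 ng/g inflammation cutoff. Working SPI-1 does not guarantee an early response, because the surviving gut flora also matters.

Ampicillin is the better preparation for your donors, with day-one concentrations that can be around two orders of magnitude higher. Streak the strain on ampicillin to verify that it will tolerate leftover drug. Dose each donor once by oral gavage with 20 mg of the sodium salt in 50 µL sterile water. Wait 24 hours, save a pellet, and administer 5 × 10^7 CFU by mouth. Collect your positives a day later.

Accept material on its reference ELISA value, which should be low before infection and comfortably beyond the cutoff afterward. Try a few donors first and examine their ceca histologically, since the size of the benefit has not been established across facilities. Label each tube with the pretreatment used.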